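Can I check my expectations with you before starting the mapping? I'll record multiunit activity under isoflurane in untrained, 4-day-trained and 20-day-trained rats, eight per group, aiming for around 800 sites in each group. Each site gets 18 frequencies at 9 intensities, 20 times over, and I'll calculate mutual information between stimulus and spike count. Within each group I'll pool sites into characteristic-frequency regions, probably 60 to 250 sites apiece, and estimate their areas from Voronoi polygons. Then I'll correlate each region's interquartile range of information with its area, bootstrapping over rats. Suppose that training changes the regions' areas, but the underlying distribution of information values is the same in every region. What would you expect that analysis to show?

I first wonder whether larger regions could show more spread simply because they contain more sites. That would happen with the full range, which grows with sample size, but the interquartile range converges on a fixed population value. For a reasonably smooth distribution, its bias at 60 sites is roughly a couple of percent, shrinking further by 250. Sampling scatter is much greater, roughly 15% and 7% respectively for a bell-shaped distribution. Small regions will be noisier, with very little systematic narrowing.

Next I consider the upward bias in mutual information from 20 repeats of each of 162 stimuli. It could be appreciable, but every site has the same trial count, regardless of its region's area. To generate a correlation, firing statistics would have to vary systematically with area, and nothing in the supposition suggests that.

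Sites from one rat are also related, so a region drawn from only one or two animals could miss between-rat variation. With 60 or more sites pooled across eight rats, most regions should include most animals. Bootstrapping whole rats, recomputing both areas and interquartile ranges, respects that dependence.

I would therefore expect area to change with training while the interquartile range stays about the same, giving no systematic correlation and a bootstrap interval that usually includes zero. With few regions, the observed coefficient could sit well away from zero by chance, but this analysis should not manufacture a meaningful positive relationship.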